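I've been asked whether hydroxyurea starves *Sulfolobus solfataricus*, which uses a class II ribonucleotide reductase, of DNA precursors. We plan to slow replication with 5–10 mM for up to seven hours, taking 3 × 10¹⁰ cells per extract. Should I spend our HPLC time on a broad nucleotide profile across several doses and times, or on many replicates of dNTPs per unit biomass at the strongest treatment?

The obvious worry is detecting such scarce molecules, but that many cells is enough.

What bothers me more is that I'd be judging production from a standing stock while interfering with its use. A stock grows if withdrawals slow and deliveries continue. It can also appear to shrink if I divide it by material that no longer holds any.

Here the withdrawals are DNA synthesis, and deliveries should continue, since hydroxyurea is expected to spare this reductase. Meanwhile, these doses can kill a third or more of the cells, which still count as biomass after losing their nucleotides. The second design could give me a very reproducible decline that I'd wrongly call starvation.

So I should expect accumulation. Relative to total NTPs, dATP, dGTP and dTTP can rise two- to threefold, probably because they go unused, while dCTP can fall by up to half. The evidence is thin and labs differ, so I need to check all four myself.

I'll take the broad profile, including the mildest treatment that slows replication, with viability and DNA content alongside. I'll filter equal cell numbers into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂ and quantify four dNTPs and four NTPs. If summed NTPs track intact cell number, I'll divide each dNTP by that sum and compare with untreated cells. Otherwise I'll use amounts per intact cell, since rising NTPs could fake a shortage too.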